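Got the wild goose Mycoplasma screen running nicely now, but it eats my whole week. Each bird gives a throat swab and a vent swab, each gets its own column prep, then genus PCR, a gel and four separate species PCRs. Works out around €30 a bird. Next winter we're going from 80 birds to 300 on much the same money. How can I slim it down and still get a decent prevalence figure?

Drop the throat swab and run a single genus qPCR with an internal control on the vent swab. Healthy wild geese carry mycoplasmas mainly in the cloaca, so you should halve the preps and lose few carriers. This is less certain for some goose species, so first count the throat-only positives among your 80 birds. If there are more than a couple, combine each bird's two swabs into one extraction instead.

You have about €8 a bird, so I'd also make these changes:

- Replace columns with 96-well magnetic beads, or Chelex boiling, which is cheaper but more prone to inhibition.
- Run species PCRs only on positives, multiplexed or on a random 40 or so, starting with M. anserisalpingitidis, and freeze the rest.
- Without qPCR, keep the genus PCR and batch the gels.

Compare the old and new methods on about 30 birds first, including weak positives. If it's still too dear, test a random 150, which gives at worst about ±8 percentage points, against ±6 for 300. Pooling birds only pays at low prevalence, and cloacal carriage is often too common for that.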